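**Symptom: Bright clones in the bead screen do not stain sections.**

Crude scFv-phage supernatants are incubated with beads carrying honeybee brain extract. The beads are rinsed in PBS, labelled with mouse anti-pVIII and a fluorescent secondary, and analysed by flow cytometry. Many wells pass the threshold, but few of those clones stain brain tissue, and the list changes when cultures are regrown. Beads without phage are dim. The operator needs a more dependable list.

**Likely cause:** The customary rinse before the primary removes free phage but leaves nonspecifically adsorbed ones exposed to ample antibody. Background can therefore follow culture yield, letting rich supernatants pass as hits.

**Check:** Dilute phage without scFv across 10^8 to 10^10/mL. Process one set with the early rinse and another without it. Include an established binder if available, because antibody competition may weaken true signals.

**Remedy:** If omitting the rinse gives a flatter, less scattered baseline, change the order. After phage binding, pipette anti-pVIII into the undisturbed mixture to 1 µg/mL. Do not even spin first. Shake for an hour at room temperature, pellet, wash once in PBS and stain with secondary at about 4 µg/mL. Unbound phage are thought to take up excess primary, which then leaves with them. Provisionally accept geometric means at least double the control series average, then titre, sequence and retest on tissue.

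**Limits:** The mechanism is untested, and washes with detergent or blocker may behave differently. Repeat the check before using those or more antibody.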